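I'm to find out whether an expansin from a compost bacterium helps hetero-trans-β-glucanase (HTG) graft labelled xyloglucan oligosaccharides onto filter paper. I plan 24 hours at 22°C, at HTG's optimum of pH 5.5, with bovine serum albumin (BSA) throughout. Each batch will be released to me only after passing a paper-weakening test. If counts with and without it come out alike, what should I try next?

Misfolded protein is the obvious worry, but a batch that weakens paper is functional. I'm more struck that I'd be judging a helper under conditions chosen for the enzyme working alone. Where an enzyme runs fastest needn't be where assistance shows most, so a real effect can go unseen. Here I could wrongly record that this expansin does nothing for HTG.

The bacterial expansin EXLX1 behaves just so, for unknown reasons. Its stimulation is insignificant at pH 5.5, moderate at 6 and 6.8, and strongest at 4.5. I can only suspect the same of mine.

My next run will therefore cover all four values, in triplicate, with and without expansin. I'll subtract inactive-HTG blanks, divide expansin counts by buffer counts, and take the pH with the largest reproducible ratio and counts well above background. BSA stays at 0.33 mg/ml, since otherwise any added protein might raise the counts.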